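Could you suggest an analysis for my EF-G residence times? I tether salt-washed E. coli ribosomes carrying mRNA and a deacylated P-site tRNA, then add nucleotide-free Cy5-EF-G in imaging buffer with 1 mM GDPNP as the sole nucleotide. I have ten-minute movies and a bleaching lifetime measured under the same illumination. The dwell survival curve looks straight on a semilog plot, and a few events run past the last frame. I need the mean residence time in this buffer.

An ordinary single-exponential fit will do. Analog dwell times need more care when GTP is also present, because bound EF-G can apparently swap GDPNP for GTP, hydrolyze it and leave, making the lifetime depend on their ratio. Your only nucleotide is GDPNP, so that exit is unavailable and there is no ratio to titrate.

Take every event whose arrival you saw. Add up their observed durations, including those cut short by the last frame, and divide by the number that ended during the movie. This gives the maximum-likelihood τobserved with censoring included. If you impose a minimum detectable duration, subtract it from each dwell first.

Then correct for the dye using 1/τ = 1/τobserved − 1/τbleach. If bleaching accounts for much of the signal loss, repeat at lower power, since the subtraction will be imprecise. Bootstrap over ribosomes for a confidence interval, carrying through the bleaching uncertainty, and overlay the uncorrected fit on your survival curve.

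Report τ as the residence time on this complex in 1 mM GDPNP.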